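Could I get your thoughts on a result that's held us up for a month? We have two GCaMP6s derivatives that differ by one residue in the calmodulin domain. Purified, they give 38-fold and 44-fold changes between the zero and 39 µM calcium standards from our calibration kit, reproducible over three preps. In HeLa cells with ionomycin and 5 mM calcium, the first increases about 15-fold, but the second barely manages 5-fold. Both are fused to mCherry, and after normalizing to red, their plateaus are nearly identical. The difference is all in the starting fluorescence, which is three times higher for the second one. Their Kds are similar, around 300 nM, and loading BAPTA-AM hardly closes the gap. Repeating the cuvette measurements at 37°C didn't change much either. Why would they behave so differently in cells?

My best bet is magnesium. Calibration kit standards usually contain none, while cytosol has roughly 0.5 to 1 mM free. Calmodulin's EF hands bind magnesium, and your substitution could let it partly switch the sensor on. That would raise the baseline, leave the plateau alone and resist BAPTA, which strongly prefers calcium.

Titrate MgCl2 into the zero calcium standard with both proteins, covering 0, 0.5, 1, 2 and 5 mM at 37°C. Recheck the pH and allow for the little that EGTA binds. If the second becomes about three times brighter than the first near 1 mM, you have your explanation.

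If it doesn't, I'd consider these, in order:

- The calcium-free states may differ in pH sensitivity. Cytosol can be somewhat more alkaline than the kit's pH 7.2. Compare both proteins in EGTA from pH 6.8 to 7.8, then confirm any difference in cells clamped with nigericin and high potassium.
- A cellular partner may stabilize the bright state. Add each purified protein to concentrated, untransfected HeLa lysate with EGTA. If the gap appears, try a 3 kDa filtrate to distinguish small molecules from proteins.
- The fusion or mammalian folding may change the resting state. If your purified proteins lack mCherry, move this up the list. Measure the actual fusions in diluted lysates of transfected cells, with EGTA and then saturating calcium. A gap that survives desalting points to the protein itself.

Resting calcium is unlikely given the similar Kds and the BAPTA result, although BAPTA-AM loading can be incomplete. Ionomycin in calcium-free medium with 2 to 5 mM EGTA gives a firmer minimum and is worth including in the next imaging run.

If you need a working sensor now, take the first variant forward. If magnesium is responsible, try other residues at that position and screen with 1 mM free magnesium from now on. Remeasure the Kds that way too, since competition can shift them.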